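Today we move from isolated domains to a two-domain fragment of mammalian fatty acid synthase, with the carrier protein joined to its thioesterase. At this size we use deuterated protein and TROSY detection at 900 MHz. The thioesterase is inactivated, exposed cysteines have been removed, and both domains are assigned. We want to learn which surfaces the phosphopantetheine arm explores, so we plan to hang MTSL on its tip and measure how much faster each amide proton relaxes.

Faster than what? The comparison needs an arm that moves in the same way, and you get it by reducing the very same MTSL sample with ascorbate.

It is tempting to prepare a twin with the acetylated analogue ATSL. But that modest change of cargo can restrain the arm in two long-lived states. The mass looks perfect while the most telling amides each appear twice. Choose one of the pair and your intensity ratio comes out about twice too high, so the distance comes out too long. Neither TROSY nor a bigger magnet repairs a difference between samples. The evidence is limited to one carrier protein, which is why we will also inspect our reference.

Begin with a holo spectrum. Then treat reductant-free protein with a tenfold excess of MTSL for 16 hours at 20 °C, clean it up by size exclusion, and verify its mass. Acquire everything paramagnetic now. For proton R₂, start around 0, 8, 16 and 24 milliseconds, shortening the delays if this larger protein demands it.

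Next, pipette in a fivefold excess of ascorbic acid from a 200 millimolar stock. DTT or TCEP would cut the label off. Allow two hours at 25 °C, check the pH, wait until the recovered signals level off, and rerun the same experiments.

Now lay that spectrum over holo and count. Compute Δδ = √(0.5ΔδH² + 0.1ΔδN²), expecting small shifts. Doubling disqualifies a reference, and an empty ZZ-exchange spectrum cannot rescue it, because states lasting beyond about half a second can escape detection. If you suspect sticking, co-express with a phosphopantetheinyl transferase to label the arm's two amides, and compare their nitrogen relaxation with holo.

Finally, subtract reduced R₂ from paramagnetic R₂ to obtain Γ₂. Read vanished peaks as passing visits within roughly 10 Å, remembering that free swinging alone can broaden amides within about 12 Å of the anchoring serine.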